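A medaka researcher would naturally assume that two DNA constructs yielding equal protein after injection into the egg's cytoplasm are equally good. Injected into yolk, however, one can yield several times more, possibly because its promoter is especially active in the surrounding layer.

Gait analysts likewise fit one time window to curves showing how quickly similar strides diverge. The window can overrun the rise for vertical force yet catch only part of it for foot pressure position. In both fields, a uniform procedure suits its subjects unequally.

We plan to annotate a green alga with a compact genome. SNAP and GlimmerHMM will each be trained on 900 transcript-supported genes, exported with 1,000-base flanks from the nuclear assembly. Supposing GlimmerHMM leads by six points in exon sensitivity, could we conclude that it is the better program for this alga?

Our uniform procedure is the export. The programs correspond to the constructs or signals, and flank length to the injection site or window, so the lead might belong to that length alone. Sparse protozoan evidence has SNAP losing up to ten exon points between 250 and 1,000 bases, for unknown reasons, while GlimmerHMM barely moves. In an alga this is only a suspicion, but such a loss could reverse our ranking.

Flanks can matter as much as training set size, so tune them per program before concluding anything.

1. Reserve one chromosome's curated genes for testing, and separate genes for tuning.
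2. Export identical training genes with 250, 500 and 1,000 bases per side.
3. Train both programs on every export, and choose each one's length on the tuning genes.
4. Compare the tuned programs once on the test chromosome.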